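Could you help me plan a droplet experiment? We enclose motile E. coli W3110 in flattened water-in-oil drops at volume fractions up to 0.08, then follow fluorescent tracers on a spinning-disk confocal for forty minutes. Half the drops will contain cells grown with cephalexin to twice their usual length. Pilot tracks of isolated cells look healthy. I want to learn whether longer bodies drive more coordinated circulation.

Settle the strain before making drops. Cephalexin elongation can make cells expressing Antigen 43 aggregate much more strongly. Tracers beside a moving clump could then report coordination that you would credit to shape. Your pilot cannot reveal this, since isolated cells have nothing to stick to.

First, hold both preparations at 0.08 for forty minutes and compare them by microscopy or settling. Look inside a few trial drops too. If everything stays dispersed, keep your strain.

If clumps form, test a deletion of flu, the Antigen 43 gene. Accept the mutant once it matches the parent's collective motion and chemotaxis without drug, and swims normally without clumping after elongation. Persistent clumps may point to another adhesin.

Next, prepare both lengths from that mutant. Match drop diameter, height and cell volume fraction, which means roughly half as many long cells. Measure swimming speed at each density, and normalize tracer velocity correlations by mean squared velocity.

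Be prepared for long cells to coordinate equally or less. That expectation rests on limited evidence from flat chambers, so check it across drop heights.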